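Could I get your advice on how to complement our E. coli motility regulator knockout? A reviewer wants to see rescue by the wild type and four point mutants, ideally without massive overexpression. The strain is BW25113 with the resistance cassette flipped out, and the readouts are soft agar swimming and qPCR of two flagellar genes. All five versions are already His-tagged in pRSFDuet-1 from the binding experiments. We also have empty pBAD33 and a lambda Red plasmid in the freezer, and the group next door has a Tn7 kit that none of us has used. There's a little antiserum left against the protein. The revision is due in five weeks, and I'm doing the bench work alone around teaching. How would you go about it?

I'd try the pRSFDuet constructs first. Even without T7 polymerase, this high-copy vector can give modest, IPTG-adjustable expression, possibly through host polymerase. It may not work for your gene and can exceed native levels even uninduced, so run a pilot.

In week one, transform the knockout, including empty vector in both knockout and parent. Titrate the wild type at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG in tryptone soft agar (0.25 to 0.3%) with kanamycin at 30°C. Avoid glucose, which represses flagellar genes. Choose the lowest dose that restores parental swimming, and spend the antiserum on one blot comparing mid-log cultures with the parent. Check your parent now, as BW25113 stocks can swim poorly and throw off faster variants.

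In week two, blot all five with anti-His, normalized to total protein, and adjust doses to match levels, so an unstable mutant isn't mistaken for an inactive one. Use weeks three and four for three biological replicates of swimming and mid-log qPCR, with empty vector at every dose used.

If the pilot gives too little or too much protein, or no rescue, subclone into pBAD33 in week two. It suits BW25113, which doesn't metabolize arabinose. Amplify all five with one primer pair (order it now), adding a ribosome binding site because pBAD33 has none. Drop the tag if you suspect it blocks rescue, saving some antiserum in case. Sequence, then titrate from 0.0002 to 0.2% arabinose, plus none, with chloramphenicol. Low arabinose can induce cells unevenly, so if rescue is patchy, put the native promoter into the same backbone.

Tn7 is better if the reviewer insists on single copy, but I wouldn't learn it on this deadline.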